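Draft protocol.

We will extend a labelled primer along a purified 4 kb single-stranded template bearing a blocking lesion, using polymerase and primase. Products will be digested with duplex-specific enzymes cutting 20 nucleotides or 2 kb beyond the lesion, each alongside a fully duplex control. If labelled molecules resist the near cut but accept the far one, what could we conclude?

Comments. Failed digestion is the obvious worry, but the duplex controls will expose it.

Defining a product by resistance invites error whenever another molecule behaves identically. At a replication fork, lagging-strand daughters can survive the near cut and accept the far one, inflating apparent re-priming. That requires a second parental strand to be copied. Your template has only one, so no lagging-strand daughter exists.

The ordinary reading holds: synthesis began anew beyond the lesion, leaving the near site single-stranded. Proceed with the two sites you have.

1. Digest separate aliquots with each enzyme.
2. Confirm that the controls cut completely.
3. Compare products with undigested material on a native gel.
4. Report near-resistant, far-sensitive molecules as gapped.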